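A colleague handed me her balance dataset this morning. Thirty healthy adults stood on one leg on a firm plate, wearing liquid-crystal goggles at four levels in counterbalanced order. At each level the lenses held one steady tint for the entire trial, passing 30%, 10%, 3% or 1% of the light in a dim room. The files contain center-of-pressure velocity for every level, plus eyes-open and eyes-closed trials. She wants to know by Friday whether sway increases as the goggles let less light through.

Most people would start by putting the levels in order and testing for a trend, and that is my instinct too. Is there a reason to hold back? Ordering goes wrong when goggles strobe with a fixed clear interval and a lengthening opaque one. Each step then removes more vision while also slowing the flicker, so a higher level need not be more disruptive.

These lenses held a steady tint throughout each trial. There is no flicker rate to change, and the levels lie along one physical scale, light transmission. I can go ahead with the ordinary dose analysis.

For each person, I will calculate 100 × (tinted velocity − eyes-open velocity) / eyes-open velocity. I will fit that against log transmission in a mixed model that accounts for repeated measurements, and check the residuals for curvature as usual. The order was counterbalanced, so practice should not favor any level. She will get the slope, its confidence interval and a plot with eyes-closed stance marked for reference.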